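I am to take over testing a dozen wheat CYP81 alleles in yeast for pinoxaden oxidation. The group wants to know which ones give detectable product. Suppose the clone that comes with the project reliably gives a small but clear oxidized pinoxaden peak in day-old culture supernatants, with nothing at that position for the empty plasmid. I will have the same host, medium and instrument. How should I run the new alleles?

My first question is whether a blank would mean anything. It would be doubtful if I had never seen this substrate give product in this format. Pinoxaden activity can go undetected in microsomes, and nicosulfuron activity can go undetected in culture medium. But the clone I am inheriting gives pinoxaden product in supernatants, which is just what I will be measuring. The routine feeding assay fits the job.

I will induce all twelve alleles with that clone and the empty plasmid beside them. A workable setup is 1 mL of culture with 25 µM herbicide for 24 hours at 30 °C, though I will match the group's dose if it differs. Then I will centrifuge and compare the supernatants by LC–MS.

Because the reference peak is small, I will keep the full incubation and confirm that the peak is clear in every batch. I will make no claims about specific activity from these cultures.

With those controls behaving, I have no reason to make microsomes. I will run the cultures and describe any blank allele as below this assay's detection limit.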